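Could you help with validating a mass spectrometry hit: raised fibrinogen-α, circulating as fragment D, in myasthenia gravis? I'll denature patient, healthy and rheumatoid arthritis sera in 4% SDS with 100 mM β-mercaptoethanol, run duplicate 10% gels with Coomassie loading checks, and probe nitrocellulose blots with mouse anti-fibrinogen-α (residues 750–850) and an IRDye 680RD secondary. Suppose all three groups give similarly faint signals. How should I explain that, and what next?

If the blot were wrongly negative despite even Coomassie staining and matching duplicates, the step to suspect would be recognition. Those checks show that protein was loaded, but not that the species you are seeking contains the antibody's epitope.

Fragment D consists of portions of the α, β and γ chains. Its α remnant covers roughly residues 105–200 of the mature chain, with the C-terminal region removed by plasmin. Residues 750–850 lie far outside it. In fact, the common α chain is only about 610 residues long, so that sequence exists only in the extended αE isoform, found in roughly 1–2% of fibrinogen molecules. If the stated immunogen is correct, this antibody cannot detect fragment D, however abundant it is. Clotting also removes most intact fibrinogen from serum, so faint signals in every group are what I would expect, from traces of αE material or nonspecific binding.

Differential cleavage or cross-reactivity could create a false group difference, but you see none, so that is not the main concern. The gel is a real second obstacle: reduction separates fragment D's chains, leaving an α remnant of roughly 12 kDa that would run at or near the front of a 10% gel.

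I would report the blot as uninformative about the hit, because the antibody targets a region absent from fragment D. First map your mass spectrometry peptides onto the α sequence to confirm which region is raised. Then use an antibody validated against fragment D on non-reducing gels, looking near 85–100 kDa for D and 180–190 kDa for D-dimer. Alternatively, use one against the retained α segment on a reducing 15% or Tricine gel with 0.2 µm membrane. Include purified fragment D as a positive control and keep clotting conditions matched across groups. Targeted mass spectrometry of the retained peptides would give independent confirmation.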